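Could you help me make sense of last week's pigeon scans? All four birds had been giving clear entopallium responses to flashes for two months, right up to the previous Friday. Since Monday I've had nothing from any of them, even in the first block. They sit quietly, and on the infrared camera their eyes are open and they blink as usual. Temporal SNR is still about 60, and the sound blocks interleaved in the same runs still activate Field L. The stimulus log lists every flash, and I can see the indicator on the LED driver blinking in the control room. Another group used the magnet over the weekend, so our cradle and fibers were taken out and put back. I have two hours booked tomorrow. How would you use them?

Most likely the light isn't reaching the birds' eyes since the fibers were put back. Field L activation shows that the birds, imaging and sound timing are fine, while the log and driver indicator only show that a flash was commanded. I'd leave the birds out until you have seen light at the tips.

1. Spend the first 20 minutes running the real stimulus script while viewing the bird end of each fiber against white card. If it is dark or dim, look for an unseated connector, wrong port, leftover cap or broken fiber, especially at the waveguide and cradle rails. Shine a flashlight through each disconnected fiber from outside the magnet room. Good transmission points back to the LED, its cable or the driver's current and mode settings.

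2. Use the next 20 minutes to reseat or replace whatever failed and check aim. Compare tip distance and angle with any old photographs, confirm left and right, and check again with the cradle at isocenter, since sliding it in can pull or kink a fiber.

3. Give about 50 minutes to your best previous responder. Check for a pupil or blink response to the flash, then run the unchanged protocol with the sound blocks and analyze it immediately. Restored entopallium activation settles it.

4. Keep the last 30 minutes for a second bird. If the first still shows nothing despite good light at the eyes, use that time for 20 second on, 40 second off blocks, one eye at a time. Make sure no bore or room light has been left on to wash out the flashes, and check actual flash onsets against the log.

Tonight, compare Friday's and Monday's eye videos, if you saved them, for flash reflections or pupil constriction. Bring a spare fiber and LED, and once it works, record tip output with a photodiode so you can check it before every session.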